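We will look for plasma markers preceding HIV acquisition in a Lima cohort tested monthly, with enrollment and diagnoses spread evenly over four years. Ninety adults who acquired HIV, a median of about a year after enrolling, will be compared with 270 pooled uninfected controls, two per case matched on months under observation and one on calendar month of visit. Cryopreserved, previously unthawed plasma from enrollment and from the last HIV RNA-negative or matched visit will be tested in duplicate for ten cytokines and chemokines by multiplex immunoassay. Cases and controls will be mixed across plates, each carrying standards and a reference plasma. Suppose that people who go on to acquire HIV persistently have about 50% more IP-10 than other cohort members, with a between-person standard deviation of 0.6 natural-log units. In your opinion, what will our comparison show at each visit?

Let's put the signal on the log scale first. A 50% elevation is 0.41 natural-log units, or about two-thirds of the between-person standard deviation. With 90 cases and 270 controls, the standard error is 0.6 times the square root of (1/90 + 1/270), or about 0.073. We therefore expect a difference of about 5.5 standard errors, against the 2.8 we need after correcting for ten markers. Ordinary assay noise of 10–15% barely changes that.

Now we should ask whether pooling differently matched controls distorts the comparison. Controls matched on observation time may have been sampled in different years from their cases, while those matched on calendar month may have enrolled at different times. Their plasma could therefore differ in storage age. But recruitment and diagnoses are spread across the same four years, so we expect heavily overlapping storage times, with average differences of perhaps months. To erase our signal, storage would have to cost the cases an extra third of their IP-10. That is implausible for previously unthawed, properly frozen plasma, and mixing samples across plates protects us from assay drift.

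We might also wonder about infections too recent to detect at the last negative visit. With monthly testing, some cases will be in that window, but the large IP-10 surge accompanies detectable viremia. We would expect at most a small upward nudge at that visit, and essentially none at enrollment, typically a year earlier.

So we should see IP-10 about 50% higher in cases at both visits, with a rough 95% confidence interval of 1.3 to 1.7 for the geometric mean ratio, and very probably significant after correction. The gap should change little between visits, as we would expect for a persistent marker, although individual cases and controls will overlap considerably.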